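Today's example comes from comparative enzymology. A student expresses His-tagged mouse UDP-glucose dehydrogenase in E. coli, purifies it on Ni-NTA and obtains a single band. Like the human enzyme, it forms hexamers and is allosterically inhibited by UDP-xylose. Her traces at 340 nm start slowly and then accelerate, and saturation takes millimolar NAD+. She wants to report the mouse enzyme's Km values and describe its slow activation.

Most of us would skip the slow phase and fit the later slopes, perhaps after extra dialysis. But the human enzyme leaves E. coli holding UDP-4-keto-xylose, an inhibitor that survives dialysis, high salt and gel filtration. It causes a lag and can inflate the NAD+ Km tenfold or more.

Evidence for other allosteric homologs is preliminary, so she should check occupancy first. She scans imidazole-free protein at about 7 mg/mL, boils it for one minute, cools it, spins it and scans the supernatant. With a 1 cm path, nucleotide molarity is supernatant A262/9,820. Subunit molarity is the drop in A280 divided by the mouse protein's extinction coefficient.

If nucleotide is present, she confirms that her enzyme tolerates pH 9.2. Then she washes the column-bound protein with **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, without glycerol, until the 260 nm peak passes. This wash was established on cobalt, so she checks her nickel fractions for lost protein. After elution and dialysis, she measures Km only once nucleotide per subunit is near zero.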